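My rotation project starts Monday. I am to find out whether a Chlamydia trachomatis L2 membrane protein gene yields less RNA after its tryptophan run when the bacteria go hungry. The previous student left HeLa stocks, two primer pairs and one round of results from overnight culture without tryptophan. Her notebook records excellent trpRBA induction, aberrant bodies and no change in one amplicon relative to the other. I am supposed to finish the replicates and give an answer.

More replicates could just repeat a false negative. Her markers show that the bacteria noticed a shortage, but medium alone can trigger both without making ytgCR lose downstream RNA. My gene might behave similarly. That precedent is only one gene, so I'll test it side by side.

I need two additions. One is a harder block: 120 µM indolmycin, from hour 8 to hour 28 of infection, to inhibit tryptophanyl-tRNA charging. It goes into tryptophan-free medium to avoid competition, beside vehicle and fully fed wells. I'll follow up with an interferon-gamma titration.

The other is proof of polarity itself. I'll require ytgD:ytgA to sink below the fed baseline, remembering that ytgD starts at least fivefold lower anyway.

Once my primers pass at 95–105% efficiency and flank the run, I'll compare 2^(Ct5′ − Ct3′) between treatments, with matched spacings in groEL_1 and ompA for specificity. If the control falls under indolmycin and my gene holds steady, I have a defensible negative. Her result gets recorded as applying to medium-only limitation.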